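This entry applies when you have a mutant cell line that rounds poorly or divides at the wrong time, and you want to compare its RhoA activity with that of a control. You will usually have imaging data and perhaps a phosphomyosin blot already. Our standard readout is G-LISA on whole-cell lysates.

1. Prepare asynchronous, G1/S and G2 cultures of each genotype. Rac1 loss, for example, can elevate RhoA only before mitosis, leaving mixed lysates apparently normal despite high phosphomyosin.
2. Use double thymidine for G1/S and about 9 µM RO-3306 for 16–20 hours for G2. Check DNA content, because lines arrest differently.
3. Lyse the crucial G2 samples as soon as the block ends, because released genotypes can drift into different phases.
4. Compare genotypes within each condition at equal protein, because arrest itself affects signaling.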